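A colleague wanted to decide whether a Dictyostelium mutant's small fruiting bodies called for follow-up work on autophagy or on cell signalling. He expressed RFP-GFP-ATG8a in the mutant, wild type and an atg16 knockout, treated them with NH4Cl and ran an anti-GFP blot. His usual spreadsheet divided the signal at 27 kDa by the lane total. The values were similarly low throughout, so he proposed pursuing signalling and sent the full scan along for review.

This analysis cannot rule out an autophagy defect, because it does not even distinguish wild type from the atg16 knockout. The likely fault is the band selected. A tandem reporter can be cleaved to intact RFP-GFP, about 54 kDa, without yielding measurable free GFP. The spreadsheet would then count the real product only in its denominator and return almost zero for every strain.

He should reopen the scan, measure the bands near 54 and 70 kDa, subtract background and compute signal at 54 / (signal at 54 + signal at 70). Reprobing for RFP will help establish that the smaller species carries both fluorophores. Free GFP belongs in the product and total only if it is present and autophagy-dependent.

Other constructs may behave differently, and the evidence is narrow, so the knockout must fall below identically treated wild type before he interprets the mutant. If the mutant also falls reproducibly, autophagy deserves follow-up. Live imaging should then show a smaller proportion of red-only puncta among red-only and yellow ones. He should choose the project's direction after those checks.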